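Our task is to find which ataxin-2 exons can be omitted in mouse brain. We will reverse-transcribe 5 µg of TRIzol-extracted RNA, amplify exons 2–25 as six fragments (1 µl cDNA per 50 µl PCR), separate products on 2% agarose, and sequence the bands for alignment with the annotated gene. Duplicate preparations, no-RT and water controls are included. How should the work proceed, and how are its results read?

A band shorter than predicted suggests an omitted exon. Design the six fragments to overlap, so that each exon being tested lies between a primer pair. Amplify both preparations, confirm that the no-RT and water lanes are blank, then excise and sequence every band, cloning any that give mixed reads.

Could the PCR itself make short products from full-length cDNA? Mispriming and polymerase skipping can, but they give unrelated sequence or junctions at primer-like sites, short repeats or hairpins. To pass for exon skipping, an artefact would have to join the last base of one exon precisely to the first base of a later one, in both preparations. That is very unlikely, so the planned sequencing already tells them apart.

The straightforward reading therefore holds. Score an exon as omissible in mouse brain when a reproducible product lacks it and joins its neighbours exactly at their splice boundaries. Report each omitted exon with its length, noting that multiples of three preserve the reading frame.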